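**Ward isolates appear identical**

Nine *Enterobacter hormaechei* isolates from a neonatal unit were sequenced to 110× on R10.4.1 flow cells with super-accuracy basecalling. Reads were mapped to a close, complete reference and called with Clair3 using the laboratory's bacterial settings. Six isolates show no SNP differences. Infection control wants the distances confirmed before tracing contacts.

Call the same alignments with PACU or BCFtools, combine both callers' filtered sites, and recount them in all nine isolates. Assign N unless both strands clearly agree.

Clair3's `--haploid_precise` discards real SNPs that it mistakes for heterozygous. Those lost from every carrier never reach its site list, so recounting that list cannot help. Admitting every heterozygous call creates more errors than it cures.

Retain uniquely mapped repeats with normal depth. Keep mapping as your default, but validate it against Illumina for this species and confirm borderline links with polished assemblies.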